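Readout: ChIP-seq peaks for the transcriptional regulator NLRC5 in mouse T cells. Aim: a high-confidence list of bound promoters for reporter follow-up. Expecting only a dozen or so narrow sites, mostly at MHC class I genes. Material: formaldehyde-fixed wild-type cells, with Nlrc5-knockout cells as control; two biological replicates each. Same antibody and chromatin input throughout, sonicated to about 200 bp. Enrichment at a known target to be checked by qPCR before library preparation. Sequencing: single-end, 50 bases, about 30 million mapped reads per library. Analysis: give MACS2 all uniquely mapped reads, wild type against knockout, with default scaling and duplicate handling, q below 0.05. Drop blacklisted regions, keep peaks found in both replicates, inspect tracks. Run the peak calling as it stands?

I expect only a dozen sites, so almost every read in both genotypes will be background. That suits default depth scaling, since true signal barely affects the totals. The knockout should also capture antibody cross-reactivity and sticky open promoters. Any deleted Nlrc5 sequence will lack control reads, but MACS2's genome-wide background floor should stop ordinary wild-type coverage there from becoming a peak.

Could duplicate removal erase strong, narrow sites? Thirty million reads extended to 200 bases give roughly threefold background coverage. Keeping one read per position per strand caps the pileup near 400, so I might flatten the strongest peaks, but I would still detect them.

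MHC class I paralogues are more awkward, because some 50-base reads won't map uniquely. That loss applies to both genotypes, so it should cost sensitivity without creating enrichment. I can accept that for a high-confidence list, provided I don't read absence as lack of binding.

That leaves what MACS2 does before testing anything. By default, it learns fragment length from paired forward- and reverse-strand clusters in moderately enriched regions, and it needs at least a hundred pairs, preferably many more. A dozen real sites cannot supply them. It will either fail to build the model or fit one mostly to noise and repeats, which are still present because I apply the blacklist afterwards. An estimate near the read length could then weaken or split marginal peaks, and I could lose them when intersecting replicates. Passing qPCR wouldn't protect against this, since it says nothing about the number of sites.

I already know the approximate fragment length, so there is no need to infer it. I'll run the peak calling with one change, adding --nomodel --extsize 200 for both replicates, and keep the rest as planned.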